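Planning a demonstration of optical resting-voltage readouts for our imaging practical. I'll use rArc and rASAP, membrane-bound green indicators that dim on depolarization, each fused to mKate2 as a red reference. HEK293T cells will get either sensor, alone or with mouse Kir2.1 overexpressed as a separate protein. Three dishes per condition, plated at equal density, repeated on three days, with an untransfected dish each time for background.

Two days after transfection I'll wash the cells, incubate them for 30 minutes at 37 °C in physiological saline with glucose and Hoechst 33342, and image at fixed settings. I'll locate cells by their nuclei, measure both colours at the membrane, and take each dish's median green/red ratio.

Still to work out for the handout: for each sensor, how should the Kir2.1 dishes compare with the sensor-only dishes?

Both sensors brighten in green as the membrane becomes more negative, while mKate2 is insensitive to voltage and corrects for the amount of sensor. HEK293T cells rest at roughly −20 to −50 mV. Kir2.1 adds a large potassium conductance that pulls them towards the potassium equilibrium potential, to roughly −75 to −90 mV.

Could the channel protein change the ratio just by sharing the membrane? It would have to affect one colour more than the other. Competition for expression or membrane space lowers both together, since they are in one molecule, and a separate, nonfluorescent channel has no evident way to quench either selectively. Any such effect should be minor beside a shift of tens of millivolts within the sensors' working range.

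For the handout: Kir2.1 dishes should show a higher median green/red ratio than sensor-only dishes with both rArc and rASAP, because their cells are hyperpolarized. The size of the rise depends on each sensor's voltage response, so compare each with its own same-day control after subtracting background.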